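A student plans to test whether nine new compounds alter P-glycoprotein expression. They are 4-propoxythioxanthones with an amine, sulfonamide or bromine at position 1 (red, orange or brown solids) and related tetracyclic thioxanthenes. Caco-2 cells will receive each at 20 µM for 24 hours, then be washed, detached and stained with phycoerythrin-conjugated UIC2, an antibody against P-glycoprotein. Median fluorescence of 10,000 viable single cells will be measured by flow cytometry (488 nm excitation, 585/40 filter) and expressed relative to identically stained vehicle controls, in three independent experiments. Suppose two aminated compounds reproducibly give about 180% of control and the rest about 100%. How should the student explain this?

The cytometer counts all light near 585 nm excited at 488 nm, whether or not it comes from phycoerythrin. Thioxanthones are often fluorescent, and an amino donor on the ring shifts absorption and emission to longer wavelengths. The red and orange colours indicate absorption in the blue-green, near the laser line, making yellow-orange emission plausible. Lipophilic amines can also persist through washing in membranes and, if basic, in lysosomes.

To produce the result, retained compound need only add 80% of the control signal. Surface P-glycoprotein staining is often modest, while 24 hours at 20 µM can load a cell with vastly more compound molecules than bound antibodies, so even weak fluorescence could suffice. Vehicle controls cannot correct for this, and it would repeat in every experiment. The seven negative compounds offer little reassurance, because substituents alter both brightness and retention.

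UIC2 is also sensitive to conformation, so a retained ligand could increase binding without increasing protein. This is a secondary possibility after washing.

The student should therefore not yet explain 180% as induction. Compound fluorescence is a leading explanation, and these data cannot separate it from a real increase. Cells treated with each compound should be run unstained and with an isotype control at identical settings, and each treatment's own background subtracted before comparison with vehicle. If the excess disappears, it came from the compound. If it remains, an immunoblot showing more P-glycoprotein, supported by ABCB1 mRNA, would establish increased expression.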